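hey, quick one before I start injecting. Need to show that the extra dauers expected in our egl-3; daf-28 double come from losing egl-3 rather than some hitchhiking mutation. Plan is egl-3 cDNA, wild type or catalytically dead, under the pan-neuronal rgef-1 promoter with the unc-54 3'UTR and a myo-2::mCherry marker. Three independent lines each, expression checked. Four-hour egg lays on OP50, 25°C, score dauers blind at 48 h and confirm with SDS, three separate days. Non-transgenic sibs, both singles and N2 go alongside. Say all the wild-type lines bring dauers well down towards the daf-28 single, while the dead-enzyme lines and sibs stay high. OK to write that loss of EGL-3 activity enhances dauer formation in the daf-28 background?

What I want to know is whether anything besides EGL-3 activity could lower dauer numbers in just the wild-type lines. The myo-2::mherry marker can burden the pharynx at high copy number, and feeding affects the dauer decision. Many copies of a neuronal promoter might also soak up transcription factors. However, the dead-enzyme arrays carry the same components, and three independent lines each, with expression checked, make a chance difference in dose unlikely.

The unc-54 3'UTR isn't entirely neutral either, since it can encourage stray expression in the posterior intestine. That would matter if you claimed that EGL-3 acts specifically in neurons, but your sentence names no tissue. Mosaic loss of the array would tend to weaken rescue, as would any maternal rescue of the sibs, so neither would manufacture your result.

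Could excess EGL-3 suppress dauer formation generally and mask a hitchhiker? It processes many peptide precursors, so that is conceivable. But this requires an unrelated enhancer, little contribution from the egl-3 mutation itself, and an overexpression effect that brings every line towards the daf-28 single. Replacing the missing activity is a much simpler explanation. The dead enzyme might interfere with secretion, but the sibs stay high without it.

On scoring, 25°C can push daf-28 mutants close to a ceiling, although your supposed result would itself show there is room to see a difference. Slow growers could be mistaken for dauers at 48 hours, but SDS should kill them. SDS selection could also distort the counts if used alone, whereas you score beforehand. Sibs sharing the plates take care of food, pheromone and temperature differences.

None of these risks looks large enough to change the design, so I would go ahead and inject as planned. With that outcome, I'd be confident that a hitchhiking mutation is an unlikely explanation, and comfortable writing that loss of EGL-3 activity enhances dauer formation in the daf-28 background.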